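The repressor GAL80 is used to simplify pictures of the fly brain by turning off a marker in unwanted neurons. Some groups nevertheless stay marked, probably because the balance of repressor and activator differs among cells, and their branches are assigned to the wrong neuron.

Azide is used to suspend metabolism when asking whether a compound needs active bacteria to break up a biofilm. At preservative doses, established Salmonella biofilms remain active, so dispersal can falsely seem independent of metabolism. Both errors come from reading "suppressed" as "absent".

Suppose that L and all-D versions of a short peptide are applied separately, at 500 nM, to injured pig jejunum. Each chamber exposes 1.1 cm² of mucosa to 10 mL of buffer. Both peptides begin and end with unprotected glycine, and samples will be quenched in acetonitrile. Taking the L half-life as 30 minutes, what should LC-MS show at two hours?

The all-D version invites the same reading. Its altered residues are the suppressing measure, and brush-border digestion is the activity that may persist. Predicting near-complete survival would then overstate the tissue's exposure. Unlike azide, the protection cannot be titrated upward, since glycine has no D form to substitute.

These glycines can be removed despite neighbouring D-residues, and the half-life may be only about doubled. Predict roughly 125 nM of the D peptide, against 30 nM of the L. Halving and doubling the 60-minute estimate gives a planning range of about 30 to 250 nM. The main product may change too, for example from C-terminal to N-terminal glycine loss. Since laboratories do not all agree, verify the prediction with several samples across the two hours, measuring the parent and the products shortened at one or both ends.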